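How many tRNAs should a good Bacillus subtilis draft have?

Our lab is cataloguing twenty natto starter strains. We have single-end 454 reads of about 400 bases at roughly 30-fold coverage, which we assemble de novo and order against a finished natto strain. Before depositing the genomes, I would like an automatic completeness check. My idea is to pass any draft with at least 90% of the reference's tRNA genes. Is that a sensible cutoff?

Base the cutoff on the reference total minus every tRNA in an rRNA operon or in a repetitive tandem array about a read long or longer. Keep no representative copies. Repeats that reads cannot span break contigs, and the whole locus tends to drop out, especially when ordering discards short contigs. Your 90% rule would probably reject good drafts, as would subtracting only duplicates.

Run your tRNA predictor on the reference, mark those loci, and check which coincide with your contig breaks. The subtraction is approximate because a few genes survive. Then process several trusted drafts identically and centre the passing window on their median, stating whether you scan all contigs or only the ordered sequence.

E. coli K-12 loses about half its tRNAs this way, but that fraction comes from one strain background and pipeline, so work out your own for Bacillus.

Align any outlier to the reference. Gaps at shared repeats are expected and will persist with more of the same reads. A missing isolated tRNA in unique sequence deserves investigation.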